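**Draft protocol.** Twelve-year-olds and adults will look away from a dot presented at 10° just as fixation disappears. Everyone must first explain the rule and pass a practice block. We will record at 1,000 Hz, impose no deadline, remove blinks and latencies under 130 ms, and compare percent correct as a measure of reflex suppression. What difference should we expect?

**Comments.** Whether children understand the task is the obvious concern, but the entry test deals with it.

More consequential is that a self-paced response gets trimmed by speed and then averaged. Where fast and slow responses fail for different reasons, the result reflects how many of each survive.

Adults will probably score higher. However, children's lapses would be counted as poor suppression, while any express errors would be deleted, so the true difference in suppression could be either inflated or hidden.

Averaged accuracy merges capture, lapses and timing. In relaxed tasks like yours, reflex-like errors often fall at 160–250 ms, and latency alone cannot establish their cause. Urgent tasks can expose a capture peak near 100 ms, although labs' results are mixed and yours needs confirming. Revise as follows.

1. Tell participants to move when fixation disappears, with a 450 ms deadline, and delay the dot unpredictably by 0–350 ms.
2. Drop the 130 ms cutoff, and spread several thousand trials per person over short sessions.
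3. Plot accuracy against cue-to-saccade time in 20–40 ms bins. See whether it begins at chance and dips, then compare the rising 75% crossings.
4. Estimate lapses from each age's plateau alone, lengthening the deadline if the children haven't reached theirs.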